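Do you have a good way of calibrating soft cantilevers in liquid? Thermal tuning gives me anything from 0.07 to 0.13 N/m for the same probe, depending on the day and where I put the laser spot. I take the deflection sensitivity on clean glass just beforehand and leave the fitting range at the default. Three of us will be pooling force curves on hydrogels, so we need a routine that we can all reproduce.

Keep the thermal method, but stop taking the sensitivity on glass as your starting point. It is the likeliest source of scatter, because the spring constant depends on its inverse square, so a 15% error becomes about 30%. Friction, contamination and detector nonlinearity all affect that slope.

Instead, give each probe one fixed spring constant. Ideally, buy probes individually calibrated by laser vibrometry. Otherwise, record a thermal spectrum in air and use the Sader method, which needs the resonance frequency, quality factor and lever dimensions, but no sensitivity. The standard formula is for rectangular levers, so triangular ones need their own coefficients. Then, in liquid, hold that constant fixed and calculate the sensitivity from the thermal spectrum. This is the basis of the SNAP procedure, developed to make soft sample measurements agree between labs.

Each session, allow 20 to 30 minutes for equilibration, check for bubbles and centre the spot near the free end, using a shared screenshot as your guide. Zero the detector and take three spectra at least 100 µm above the surface. Set the fitting range by hand to cover the fundamental peak and some baseline, excluding low frequency noise and the second mode, and use a damped harmonic oscillator model. Agree on the temperature and correction factors too. For rectangular levers, thermal sensitivity is about 1.09 times the static value, which your software may already allow for. Recalibrate sensitivity whenever the laser moves.

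Keep glass as a cross-check, averaging ten curves over the deflection range you use on gels. If it regularly disagrees by more than about 10%, check the tip and correction settings. If you use colloidal probes, Sader calibration is simplest before attaching the bead.

Before pooling, have all three of you independently measure one gel with the same speed, indentation depth and analysis. Aim for sensitivities within about 5% and moduli within 10 to 15%, and save the raw voltages so you can rescale later.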